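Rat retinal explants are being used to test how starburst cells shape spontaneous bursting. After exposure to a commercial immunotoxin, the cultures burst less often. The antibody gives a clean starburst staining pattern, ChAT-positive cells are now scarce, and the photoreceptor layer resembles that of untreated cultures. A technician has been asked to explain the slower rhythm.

Section the explants vertically and count horizontal cells along with the inner classes, using calbindin validated in controls. The reason follows from the exposure: every layer met the conjugate, and living cells can take up material that never stains them after fixation. Horizontal cells may consequently fare as badly as starburst cells, even where photoreceptors and most ganglion cells remain.

Matching age and eccentricity, calculate loss per class as 1 − (exposed density / untreated density). Only these counts can show whether your cultures are affected. Substantial additional loss, verified with another marker, leaves the rhythm's cellular cause unsettled.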